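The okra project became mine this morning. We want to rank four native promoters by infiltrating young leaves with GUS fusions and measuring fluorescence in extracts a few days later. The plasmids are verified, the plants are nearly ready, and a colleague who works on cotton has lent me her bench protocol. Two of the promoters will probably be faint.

Her bacteria may not suit my plants. In upland cotton cotyledons, LBA4404 is the choice for faint promoters, giving around tenfold more activity than GV3101 and fourfold more than EHA105. Like Silwet L-77, though, it stimulates wound genes, making EHA105 plus 0.01% Tween 20 the compromise when stress matters. Evidence is limited even there, and LBA4404 can fail almost completely in other species. I will therefore deliver one reporter into okra with all three strains, measure both GUS and a wound transcript against controls, and then commit the whole series to one strain.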